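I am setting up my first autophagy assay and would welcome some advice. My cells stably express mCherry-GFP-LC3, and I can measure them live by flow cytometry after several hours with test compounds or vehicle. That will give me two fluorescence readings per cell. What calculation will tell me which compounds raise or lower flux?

Calculate two scores, because dividing green by red can erase a response: mCherry gets degraded too, sometimes almost matching GFP loss within six hours. Give every treatment to a second line expressing mCherry-GFP without LC3, which reveals nonspecific fluorescence changes. For each channel, take treated/vehicle intensity in your reporter, divide by treated/vehicle in that second line, and subtract from one. GFP gives autolysosome formation and mCherry gives degradation, with positive values meaning activation and negative values inhibition. Reports are mixed, so starve your own cells and see whether red drops.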